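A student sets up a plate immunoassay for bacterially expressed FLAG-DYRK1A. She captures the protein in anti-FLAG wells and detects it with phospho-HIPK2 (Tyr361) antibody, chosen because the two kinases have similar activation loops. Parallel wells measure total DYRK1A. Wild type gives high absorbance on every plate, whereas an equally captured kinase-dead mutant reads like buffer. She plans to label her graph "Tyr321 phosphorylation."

Question 1. What would that quick label get wrong?

Answer. It names a residue when the data support only tyrosine autophosphorylation. Disabling catalysis empties every autophosphorylation site, in a well just as on a membrane. Loop similarity is no safeguard, since this antibody recognizes bacterial DYRK1A-Y321F on blots. More plates would only reproduce the ambiguity.

Question 2. Which additional wells would test the label?

Answer. She needs Y321F, produced under the same conditions, because the off-site contribution in her assay is unknown. She should read all three proteins with the candidate antibody and a general phosphotyrosine antibody, subtract the kinase-dead readings and divide by total DYRK1A. The label is justified if Y321F loses the candidate signal while retaining general phosphotyrosine. Losing both could merely mean that it is inactive.

Question 3. If Y321F gives a reduced but clear signal, does its difference from wild type measure Tyr321?

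Answer. No, because the mutation may also change phosphorylation of the remaining tyrosines. She should label the axis "tyrosine autophosphorylation" and use tandem mass spectrometry if the position matters.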